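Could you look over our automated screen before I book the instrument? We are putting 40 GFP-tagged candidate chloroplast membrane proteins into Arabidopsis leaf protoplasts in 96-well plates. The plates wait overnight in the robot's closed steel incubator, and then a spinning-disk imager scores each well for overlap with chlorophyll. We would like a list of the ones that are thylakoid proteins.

Give the cells light while they express the fusions. Inside that incubator, thylakoid proteins may be imported yet stall in the stroma, and your software would score them as negatives. Prepare duplicate plates in W5 and hold them at 22 °C for 12 hours, one dark and one under growth lamps, timed to the donor plants' day. Include soluble stromal marker wells on each. When a candidate joins chlorophyll only in light and the marker does not, trust the lit well. Keep the duplicates, since nobody knows how widespread this dependence is.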